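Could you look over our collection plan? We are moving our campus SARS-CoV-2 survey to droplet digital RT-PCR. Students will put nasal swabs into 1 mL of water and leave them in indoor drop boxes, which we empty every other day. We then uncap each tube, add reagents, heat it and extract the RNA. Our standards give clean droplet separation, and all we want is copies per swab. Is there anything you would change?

Put proteinase K in the tubes before handing them out, because droplets cannot count RNA that nasal RNases destroyed in the drop box. Mix 20 µL of 20 mg/mL stock with 980 µL of nuclease-free water. The dilute enzyme keeps about two weeks at room temperature. Within three days of swabbing, heat the unopened tubes at 37°C and then 75°C, for 30 minutes each, and extract. Treat them as infectious until you have validated inactivation. Stability evidence is limited, so check paired patient swabs on your digital assay before reporting counts.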